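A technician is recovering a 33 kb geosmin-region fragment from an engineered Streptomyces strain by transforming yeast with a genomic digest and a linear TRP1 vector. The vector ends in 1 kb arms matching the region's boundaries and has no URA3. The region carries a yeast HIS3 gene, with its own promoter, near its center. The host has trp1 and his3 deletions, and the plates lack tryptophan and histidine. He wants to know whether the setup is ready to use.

**1. When does a vector with long arms need counter-selection?**

It needs it when vector reclosed by end joining can form colonies, which then usually outnumber real captures. The remedy in that case is to put a pADH1-URA3 cassette between the arms, cut between promoter and gene, and kill cells carrying reclosed vector with 5-fluoroorotic acid.

**2. Can reclosed vector form colonies here?**

It cannot, because it supplies only TRP1 and the plates also demand HIS3. That gene comes from the target, so the medium already selects for the insert. Adding URA3 would take extra work to remove a background that cannot grow anyway.

**3. How should he proceed?**

He should use the vector as it stands. After confirming that both arms lie within one genomic restriction fragment, he transforms spheroplasts with 0.1–0.2 µg of vector and 2–4 µg of digest and plates as planned. Growth shows that HIS3 is present but does not prove the region is complete. He therefore checks each end and an internal site by PCR, and verifies rescued plasmids by restriction analysis.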